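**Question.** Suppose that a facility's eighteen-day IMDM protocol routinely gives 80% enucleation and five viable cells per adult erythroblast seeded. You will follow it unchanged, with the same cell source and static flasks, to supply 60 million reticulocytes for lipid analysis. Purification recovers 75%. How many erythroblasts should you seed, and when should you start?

**Model answer.** The calculation takes the efficiency of a customary medium as given. That can be wasteful when the medium is itself restricting output, because extra starting material then pays for an avoidable loss. In eight-day cultures, IMDM can leave enucleation at 20–30%, about half the level in human plasma-like medium, though the cause is unknown.

That concern needs enucleation to be low at harvest. The day 8 figure is no universal ceiling, and longer IMDM protocols can enucleate well. This one already does, on the harvest day and with the cell source that will be used, so its figures are the right basis for planning.

Each erythroblast gives 5 × 0.80 × 0.75 = 3 purified reticulocytes. Seed 20 million, plus the facility's normal margin, in the established IMDM protocol, eighteen days before purification.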